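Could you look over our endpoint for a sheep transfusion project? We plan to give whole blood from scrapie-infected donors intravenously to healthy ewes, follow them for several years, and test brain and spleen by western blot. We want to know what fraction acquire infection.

Broaden the endpoint. In mice and macaques given vCJD blood, those blots miss over half of neurologically sick recipients, at least some carrying prions. That isn't established for sheep scrapie, so check in your flock. Record neurological signs, stain spinal cord for PrP, and score brain and cord lesions blind, since even staining misses cases in those species. Include healthy survivors and equally old ewes given uninfected sheep blood. Treat unexplained signs or lesions as suspected disease, and report the fraction with and without spinal-only, symptom-free and suspected cases.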